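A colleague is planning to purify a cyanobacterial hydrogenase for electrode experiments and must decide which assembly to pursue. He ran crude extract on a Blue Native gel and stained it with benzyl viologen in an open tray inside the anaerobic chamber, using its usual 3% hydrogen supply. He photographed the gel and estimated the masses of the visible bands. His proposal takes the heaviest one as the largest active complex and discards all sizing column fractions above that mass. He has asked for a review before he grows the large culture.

The fractionation plan assumes that every important active complex made a band, and this stain cannot establish that. Dissolved hydrogen at room temperature is about 0.8 mM multiplied by its partial pressure in atmospheres, so his tray held around 24 µM. Hydrogen is the substrate and also helps reactivate oxidized [NiFe] enzymes. Some assemblies cope with scarcity much worse than others, and a form that stains strongly under pure hydrogen can be invisible in chamber gas. He might discard the very complex he wants.

I recommend rebuilding the inventory before choosing a cutoff.

1. Run duplicate anoxic, chilled Blue Native gels with equal loads, around 200–400 µg of crude protein per lane if the enzyme is scarce. Include a hydrogenase deletion strain.
2. While still in the chamber, seal one gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Add tetrazolium chloride if a permanent stain is wanted.
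3. Flush with 100% H2 at a safely vented station and keep the gel under that gas for the entire development. This is the change that matters most.
4. Take photographs without admitting air until no additional bands appear.
5. Develop the duplicate in chamber gas with the same dye and timing, solely to identify forms that need high hydrogen.
6. Record the apparent mass of every active band absent from the deletion lane, including faint ones, and excise each for mass spectrometry.

He should choose his target from the pure hydrogen gel. Compositions can be proposed by comparing apparent masses with summed subunit masses, allowing repeats, although unrelated assemblies may migrate together and small subunits may be missed. Some subcomplexes may also form during the run, so he should test the column fractions before discarding any.

Support for this effect is qualitative, rests on one enzyme and leaves the mechanism open. His matched gels will show whether it changes his choice.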